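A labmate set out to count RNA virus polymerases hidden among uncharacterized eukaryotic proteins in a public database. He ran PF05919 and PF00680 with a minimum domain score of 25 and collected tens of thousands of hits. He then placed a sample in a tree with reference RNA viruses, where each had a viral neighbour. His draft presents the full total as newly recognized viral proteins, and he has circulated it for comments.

The total is not yet supported. The alignments underlying these profiles have included maturases and other reverse transcriptase (RT) relatives, so the search can recover RTs even at stringent thresholds. A broad, permissive screen might overcount roughly tenfold, though evidence for that size is thin and he must measure it himself. His tree offers no reassurance, since viruses were the only references available.

He should first build trees of the source alignments and use functionally established members to distinguish RNA-dependent RNA polymerases (RdRps) from RTs. Wherever both appear, he should train separate profiles, score every hit against both, and retain proteins with the higher bit score on the RdRp side. Withheld examples of each class will define a zone of unresolved near ties.

Survivors with strong RT BLAST matches or RT-like PalmScan cores should go. The rest need two further supports, such as BLASTP above 50 bits against a known RdRp and a PalmScan RdRp core. The revised draft should give counts after each filter and a tree that includes RTs.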